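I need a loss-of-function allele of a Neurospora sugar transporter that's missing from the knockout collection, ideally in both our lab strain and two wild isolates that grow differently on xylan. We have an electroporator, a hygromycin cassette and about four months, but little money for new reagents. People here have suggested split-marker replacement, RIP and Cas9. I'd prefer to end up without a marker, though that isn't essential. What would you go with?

I'd use split-marker replacement directly in all three strains. It costs little beyond primers, gives a definite null and preserves the wild backgrounds you want to compare, which is worth the price of keeping a marker.

Check the locus sequence in each isolate, and amplify 1 to 1.5 kb flanks from each strain's own DNA, since mismatches reduce targeting. Fuse them by PCR to partial hph fragments overlapping by about 500 bp. Wash conidia from 7 to 10 day cultures three times in ice-cold 1 M sorbitol, then mix 40 µl (about 100 million conidia) with 0.5 to 1 µg of each fragment. Start at 1.5 kV, 25 µF and 600 ohms in a 2 mm cuvette. Allow two to three hours of recovery in Vogel's medium, then plate in top agar on sorbose medium with 200 µg/ml hygromycin, having first confirmed that this stops each isolate.

Expect ectopic insertions, so pick 30 to 50 colonies per strain and check both junctions with primers outside the flanks. Primary transformants are usually heterokaryons, so purify through microconidia or at least three rounds of single-colony streaking, until PCR no longer detects the coding sequence. Check hph copy number by qPCR or Southern and keep two or three independent deletions per background. Allow eight to ten weeks, leaving time for a retry.

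If an isolate yields nothing, buy a little Cas9 protein and guide RNA and deliver them with the intact replacement cassette. Cas9 is also the better route if being marker-free becomes essential, though it takes more screening. RIP gives cheap unmarked alleles in the lab strain, but crossing would scramble your wild backgrounds. A mus-51 or mus-52 host likewise helps only with the lab strain.

For phenotyping, pregrow on sucrose, wash, and compare each mutant with its own parent on xylan and xylose. Include a low xylose concentration, because other transporters can mask the defect when sugar is plentiful.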